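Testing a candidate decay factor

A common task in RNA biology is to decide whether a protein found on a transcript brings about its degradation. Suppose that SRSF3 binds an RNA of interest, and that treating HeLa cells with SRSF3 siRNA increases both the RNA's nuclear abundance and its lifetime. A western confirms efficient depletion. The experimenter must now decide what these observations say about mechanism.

Two explanations fit. SRSF3 may recruit decay factors to the RNA, or the RNA may persist because those factors have become scarce. The second possibility arises because silencing SRSF3 in HeLa cells also reduces the nuclear exosome adaptor NEXT. Binding does not decide between them.

The western should therefore include NEXT's three members, RBM7, ZCCHC8 and MTR4. Use equal protein, a tubulin control and diluted control lysate for estimating partial loss. In parallel, assay the NEXT substrate proEXT1 by nuclear RT-qPCR against GAPDH and control siRNA, with knockdown of the exosome subunit RRP40 as a positive control.

The standard interpretation applies when that control raises proEXT1 but SRSF3 siRNA leaves the substrate and all three proteins unaffected. Otherwise, a further experiment is needed. A reasonable first choice, although not yet validated, is to mutate the binding sites and follow decay in undepleted cells, examining both nucleus and cytoplasm because export may change too. Report both explanations until a test with NEXT intact favors one.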